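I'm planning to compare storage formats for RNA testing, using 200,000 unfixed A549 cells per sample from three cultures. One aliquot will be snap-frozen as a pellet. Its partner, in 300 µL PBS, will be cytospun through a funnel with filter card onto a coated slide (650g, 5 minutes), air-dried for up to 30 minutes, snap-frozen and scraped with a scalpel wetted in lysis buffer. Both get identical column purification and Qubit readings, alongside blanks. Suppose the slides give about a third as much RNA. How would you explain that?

The obvious reading is that RNA survives less well on a dried, frozen slide than in a pellet. That assumes both formats held the same amount of material when they were frozen.

They probably didn't. The pellet keeps nearly every cell, whereas a cytospin draws liquid sideways into the card and can carry many cells with it. Unfixed cells in protein-free PBS can also rupture as they flatten at 650g, letting cytoplasmic RNA wick away, and scraping leaves more behind. These losses affect only the slides and could together account for a threefold gap. Brief drying might fragment some RNA, but Qubit still counts moderately fragmented molecules.

To separate the causes, lyse some slides straight after spinning, count deposited cells on a stained partner, and compare DNA yields and RNA integrity. Proportionately low DNA would indicate lost cells, while preserved DNA with low RNA would suggest leakage or degradation.

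The likeliest explanation is loss during slide preparation and recovery, so this result would not show that slides store RNA worse.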